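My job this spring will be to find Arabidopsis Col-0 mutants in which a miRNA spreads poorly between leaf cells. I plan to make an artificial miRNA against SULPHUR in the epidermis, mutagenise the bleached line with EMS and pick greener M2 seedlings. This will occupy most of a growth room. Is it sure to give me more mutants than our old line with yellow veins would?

No, I can't promise that, because a higher hit rate is unproven. My reason for the design is narrower. When the companion-cell SUC2 promoter drives the miRNA, *pmr5* and *pmr6* keep clear, though smaller, vein halos while losing half or more of their dye movement across the leaf. I could walk straight past such plants. With the epidermal ATML1 promoter, bleaching depends on the miRNA entering the mesophyll, and both mutants partly regreen, *pmr6* more faintly.

I therefore need a single-locus ATML1 line with about as much miRNA as our SUC2 line, and I must accept modest regreening as a hit. Chlorotic area divided by rosette area, set against the parent's value, will be my score.

I could also lose good candidates by rejecting those with less miRNA, since a movement mutant can have less, as *hasty* does with SUC2. I'll first divide mesophyll abundance by epidermal abundance and retain those whose ratio falls below the parent's. I'm going ahead with ATML1 because it exposes defects that halos can conceal.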